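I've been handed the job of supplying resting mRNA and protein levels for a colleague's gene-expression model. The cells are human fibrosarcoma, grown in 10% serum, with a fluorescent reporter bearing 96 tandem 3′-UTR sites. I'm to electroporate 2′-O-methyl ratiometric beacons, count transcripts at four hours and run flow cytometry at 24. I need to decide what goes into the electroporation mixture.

These values will be called resting, yet every cell will have been given something to make the measurement possible. Such aids can move a living system to a new state while the data look excellent. In mice with degenerating retinas, urethane anaesthesia slows and sharpens a spontaneous retinal rhythm, for unknown reasons, so a filter built from the recordings is mistuned.

My beacon is the anaesthetic here, and the model is the filter. I couldn't guess the direction from that, but in these cells 1.6 µM or more is known to lift mRNA and protein by the next day, probably through stabilisation. The model would inherit an inflated resting level.

Full detection needs less beacon than that, so I'll titrate over 0.05-5 µM against FISH and locate the plateau. Good agreement won't clear the probe, since any extra transcripts appear in both channels. I'll therefore also run quantitative RT-PCR and flow cytometry at four and 24 hours, beside a probe-free electroporation. The mixture gets the lowest plateau dose that matches this control, likely 0.4-0.8 µM.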